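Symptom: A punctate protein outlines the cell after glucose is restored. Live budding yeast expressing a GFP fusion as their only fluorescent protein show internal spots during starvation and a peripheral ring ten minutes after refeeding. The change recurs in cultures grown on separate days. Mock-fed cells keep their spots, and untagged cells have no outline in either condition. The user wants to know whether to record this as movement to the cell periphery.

Dismissing this ring as a tag artifact would discard a reproducible, controlled result. Spurious surface rings that come and go between experiments are a concern with mTagBFP2 fusions, which need confirmation with a different fluorescent protein. This strain carries only GFP, so that extra step is unnecessary.

Proceed with routine scoring. Using matched exposures and coded images, divide ringed cells by total cells for refed and mock-fed samples on each day. If the increase holds across days, record that the GFP fusion moves to the periphery after refeeding.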